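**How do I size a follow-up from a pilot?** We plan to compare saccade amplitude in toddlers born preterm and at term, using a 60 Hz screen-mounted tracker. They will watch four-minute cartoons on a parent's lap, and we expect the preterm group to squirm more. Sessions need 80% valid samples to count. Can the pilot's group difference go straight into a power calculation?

**Best answer.** Your groups may differ in how well they can be measured, as well as in what you want to measure. If both affect the score, the observed effect is a mixture. Wheat researchers meet this when infrared indices make a leaf's underside seem wetter than its top, probably because structure influences the reading along with water.

Squirming may give the preterm group more dropouts. At 60 Hz a saccade gets only a few samples, so I would suspect that gaps shrink their measured amplitudes, though that needs checking on your tracker. An inflated difference would leave you recruiting too few children for the real effect.

Account for loss before choosing a sample size, even if every session passes and most are nearly complete. Plot pilot amplitudes against percent invalid samples. Then fit group, age and sex with and without that percentage as a continuous covariate, and report both. It belongs there even if prematurity explains the squirming, since its effect may be mismeasurement. If the groups' losses don't overlap, improve tracking first. Otherwise, power the follow-up for the adjusted comparison, allowing for the pilot's uncertainty and for the precision lost when group and loss are correlated.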